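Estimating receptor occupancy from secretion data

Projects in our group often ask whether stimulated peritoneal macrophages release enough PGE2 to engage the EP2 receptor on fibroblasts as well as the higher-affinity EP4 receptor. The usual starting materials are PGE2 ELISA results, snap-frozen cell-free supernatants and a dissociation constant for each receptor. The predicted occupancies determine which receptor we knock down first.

1. Obtain the concentration by liquid chromatography with tandem mass spectrometry (LC-MS/MS). ELISA can exaggerate macrophage PGE2, probably by recognizing other cyclooxygenase products, even when dilution and recovery checks pass. This could make a weakly occupied receptor look important.
2. Add 2 ng of PGE2-d4 to each 1 mL sample before lipid extraction, because the standard must experience the same losses.
3. Confirm with authentic standards that PGE2 and PGD2 separate on C18, because both give m/z 351.2→271.1 in negative mode. Follow PGE2-d4 at 355.2→275.1.
4. Read the PGE2/PGE2-d4 area ratio against same-run standards and divide by sample volume. Multiply ng/mL by 2.84, since the calculation needs nM.
5. Estimate occupancy as C/(C + Kd), where C is free PGE2 and Kd is the dissociation constant. Protein binding can make C lower than the measured total.
6. Calculate ELISA/LC-MS/MS for paired aliquots, because reports of this bias are inconsistent. Ratios near one support the kit for that cell type and treatment. With ELISA alone, label occupancies as probable upper estimates.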